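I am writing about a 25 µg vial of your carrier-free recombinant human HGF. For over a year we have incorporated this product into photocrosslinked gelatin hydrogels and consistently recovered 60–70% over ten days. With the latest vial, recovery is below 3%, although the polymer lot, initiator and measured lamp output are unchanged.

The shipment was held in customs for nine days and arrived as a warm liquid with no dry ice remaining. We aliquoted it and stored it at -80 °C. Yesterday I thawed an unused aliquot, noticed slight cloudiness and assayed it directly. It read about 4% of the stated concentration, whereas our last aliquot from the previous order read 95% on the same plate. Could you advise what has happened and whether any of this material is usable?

The HGF most likely denatured and aggregated during the warm customs delay, and none of this vial should be used. The cloudiness and 4% reading, against 95% for your control, place the loss before encapsulation. Filtering or increasing the dose will not make it reliable.

1. Request a replacement, sending us the order and lot numbers, tracking record and assay results. Keep the aliquots until the claim is settled.
2. Ask for lyophilized material if available, or a courier that replenishes dry ice, and arrange customs paperwork beforehand.
3. Assay the replacement on arrival, then store single-use aliquots at -80 °C in low-binding tubes, with 0.1% BSA if your application allows.

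Your hydrogel protocol needs no changes, as your usual recovery from 4% starting material would give just under 3%.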